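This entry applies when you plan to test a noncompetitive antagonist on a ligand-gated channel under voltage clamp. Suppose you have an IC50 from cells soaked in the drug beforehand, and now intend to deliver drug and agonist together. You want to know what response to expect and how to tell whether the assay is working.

Do not diagnose a bad solution from the first peak alone. It may shrink, stay level if binding is slow, or grow. On unexposed wild-type Drosophila RDLac in oocytes, 100 nM lotilaner with 1 μM GABA typically adds about 30% to the first peak before inhibiting the second. Fipronil, similarly potent after preincubation, inhibits both. How far this extends to other drugs, doses or channels is unknown, so check yours directly.

1. Record five baseline pulses in untreated cells, with agonist at about EC10 or lower, and confirm that the responses settle.
2. Co-apply at least twice with no preincubation. Express each peak and end-of-pulse current relative to the fifth baseline response.
3. In other cells, verify that a known open-channel blocker inhibits immediately and an inactive enantiomer averages within about 10% of baseline.
4. Average about ten cells, keeping pulse numbers separate.

When later peaks are inhibited, treat a first peak no higher than the inactive control as ordinary onset. If it is higher, report that increase separately, next to the IC50.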